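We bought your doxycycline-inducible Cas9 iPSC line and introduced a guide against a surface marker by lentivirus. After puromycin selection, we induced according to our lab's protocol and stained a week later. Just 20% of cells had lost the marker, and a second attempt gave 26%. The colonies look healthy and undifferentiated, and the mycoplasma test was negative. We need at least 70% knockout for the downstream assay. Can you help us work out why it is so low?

The likeliest cause is that only some cells express Cas9, because doxycycline-inducible cassettes often silence in iPSCs. Puromycin selection for the guide won't prevent that. The quickest test is to induce for 48 hours and stain for Cas9, alongside uninduced cells and an early-passage vial. Also sequence the target site in your treated pool.

1. If Cas9 is patchy, suspect silencing. Restart from early-passage cells, or pick subclones that induce uniformly.

2. If Cas9 is uniformly weak, optimize induction. Try fresh doxycycline at 0.5, 1 and 2 µg/mL for five to seven days, replacing it daily.

3. If Cas9 is strong but indels are scarce, suspect the guide. Test three new ones in an early shared coding exon, and confirm that your puromycin dose kills untransduced cells.

4. If indels are plentiful but staining persists, check the reading frame. In-frame edits call for another guide, while frameshifts suggest lingering protein, so restain at day 14.

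The fastest route to 70% may be to sort the marker-negative cells you already have, recover them with 10 µM Y-27632 and recheck after expansion. Failing that, electroporating Cas9 protein with synthetic guide bypasses induction entirely. If an early vial also induces poorly, send us the lot number and staining results.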